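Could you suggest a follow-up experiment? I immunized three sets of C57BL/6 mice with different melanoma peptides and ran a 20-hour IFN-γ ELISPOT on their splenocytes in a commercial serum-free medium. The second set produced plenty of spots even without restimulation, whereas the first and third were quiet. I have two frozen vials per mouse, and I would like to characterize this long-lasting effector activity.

First, retest every mouse's cells side by side in your commercial medium and in base RPMI without serum, albumin or substitutes, which sustains splenocytes for a 24-hour assay. Your second peptide may have primed cells against a medium ingredient, something the quiet sets cannot exclude.

Give both halves no-peptide, irrelevant-peptide and matching-peptide wells. If the unexplained spots return only in the commercial medium, while matching-peptide minus no-peptide counts hold up in RPMI, the activity depends on the medium. Use RPMI for all three sets in that case. Until you know, avoid calling these cells persistent effectors.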